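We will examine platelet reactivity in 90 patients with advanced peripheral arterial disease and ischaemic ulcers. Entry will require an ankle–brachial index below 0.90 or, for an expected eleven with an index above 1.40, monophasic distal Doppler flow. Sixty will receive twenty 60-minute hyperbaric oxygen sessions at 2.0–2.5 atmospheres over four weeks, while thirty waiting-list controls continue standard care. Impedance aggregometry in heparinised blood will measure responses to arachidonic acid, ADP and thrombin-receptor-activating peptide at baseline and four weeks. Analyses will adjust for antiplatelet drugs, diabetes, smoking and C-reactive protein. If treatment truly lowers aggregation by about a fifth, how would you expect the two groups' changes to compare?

The comparison is between two within-patient changes, so stable differences in donor reactivity, medication and response to heparin largely cancel. What matters is anything that changes unequally between the groups or alters the response to treatment.

One candidate is the inclusion of patients with an index above 1.40. Calcified arteries make that index unreliable, but these patients qualify through monophasic Doppler flow, which does not depend on compressing the vessel and, alongside ischaemic ulcers, supports the diagnosis. The index also plays no part in measuring aggregation. Even if all eleven were misdiagnosed and wholly unresponsive, a proportional allocation would dilute a 20% fall only to roughly 18%. Placing all eleven in the treated group would give about 16%. The real distortion is likely to be much smaller.

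Another candidate is unequal drift over four weeks. Impedance aggregometry responds to platelet count and antiplatelet treatment, so settling infection or a new prescription could move the readings. To erase the effect, however, such changes would have to shift one group's mean by about a fifth relative to the other's. Both groups receive standard care over the same interval, and nothing described suggests an imbalance that large. Adjustment should use baseline C-reactive protein, since a later fall could be part of the treatment's action.

The treated group should therefore show a fall of about 20% from baseline while the controls remain roughly unchanged, or a fall about 20 percentage points greater if both groups drift. For example, a treated mean of 100 units would drop to around 80 while the control mean stayed near 100. The absolute difference should be clearest with thrombin-receptor-activating peptide, because aspirin and clopidogrel may already suppress the arachidonic acid and ADP responses. The planned comparison should recover the effect, with no need to exclude the high-index patients.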